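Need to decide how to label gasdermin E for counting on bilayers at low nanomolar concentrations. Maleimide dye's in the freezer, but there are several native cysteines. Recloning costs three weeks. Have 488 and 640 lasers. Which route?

I'd try the maleimide first, since a few days will tell you whether you need to reclone. Use 640 if your dye allows, because background is usually lower.

1. Desalt 20 to 50 µM protein into thiol-free HEPES and salt at pH 7.0 to 7.2.
2. Try 0.5, 1 and 2 dyes per protein for 30 minutes at room temperature, quench with DTT, and remove free dye by gel filtration.
3. Cleave with caspase-3 and scan a gel for fluorescence. The dye must be on the N-terminal fragment, since that forms the pore.
4. Compare liposome leakage with unlabeled protein, as modifying cysteines can impair activity.
5. Check bleaching steps on sparse monomers to see how many carry multiple dyes.

If activity holds, that is enough for counting spots. Counting subunits also requires the labeling efficiency of the N-terminal fragment, and is much cleaner with one dye at a defined site.

If you need subunit numbers, or the pilot fails, reclone with the exposed cysteines replaced and a single one on the N-terminal domain's surface, away from the membrane and oligomer contacts. Avoid N-terminal fusions, which can block activity. Order the primers now so the pilot costs you no time.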